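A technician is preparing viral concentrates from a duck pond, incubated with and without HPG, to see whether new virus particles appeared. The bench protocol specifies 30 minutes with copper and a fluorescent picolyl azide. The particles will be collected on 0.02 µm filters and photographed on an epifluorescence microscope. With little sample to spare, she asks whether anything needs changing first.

The standard 30-minute click has one relevant weakness, which is that it can leave virions too faint for a flow sorter. Sorting is the reason to consider six hours under argon with 0.1 µM dye.

**Check the readout.** These particles are going under a microscope, where they stay still while the camera gathers light. Brief labeling is normally adequate there.

**Proceed as written.** React for 30 minutes, wash and counterstain with SYBR Gold. Photograph both samples at equal exposure, and score DNA-stained spots as new when their azide signal exceeds the no-HPG control.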